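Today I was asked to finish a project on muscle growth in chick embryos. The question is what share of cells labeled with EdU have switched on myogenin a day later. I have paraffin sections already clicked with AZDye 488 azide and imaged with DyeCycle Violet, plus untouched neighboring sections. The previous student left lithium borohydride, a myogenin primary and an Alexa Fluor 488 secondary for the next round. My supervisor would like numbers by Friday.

Myogenin is nuclear, so leftover EdU fluorescence would look just like a real result. I cannot assume that the clicked dye will fade because its antibody counterpart does. It can stay strong through two borohydride treatments, and I could end up calling nearly every labeled cell differentiated.

On the clicked slides, then, green is taken for good. I will get a far-red secondary and align the rounds on DyeCycle Violet, which also persists and needs no restaining.

If only the green secondary is available, I will use the untouched sections. There I can image myogenin, bleach for 15 minutes in 1 mg/mL lithium borohydride, make sure the signal has gone, and click afterward without a noticeable penalty.

I also want a neighboring section carried through everything without the myogenin antibody. The share of its EdU-positive nuclei above my myogenin cutoff will estimate my false-positive rate. Since the resistance has only been described qualitatively in mouse paraffin tissue, I will bleach and rephotograph one clicked chick slide to see for myself.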